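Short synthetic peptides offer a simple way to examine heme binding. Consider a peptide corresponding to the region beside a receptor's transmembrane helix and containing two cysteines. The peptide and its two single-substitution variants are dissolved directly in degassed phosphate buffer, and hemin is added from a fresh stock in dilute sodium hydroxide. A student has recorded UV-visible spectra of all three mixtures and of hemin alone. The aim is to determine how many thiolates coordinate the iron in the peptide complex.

Most people would begin by comparing the Soret bands as recorded, and here that is correct. Extra preparations are needed when a membrane fragment is purified in detergent, which can strip away a ligand without dislodging heme. These samples contain only peptide, hemin and aqueous buffer. There is no detergent effect to uncover, and adding Triton would merely introduce a new variable.

Subtract the buffer baseline and inspect the parent peptide first. A divided band with maxima around 370 and 450 nm suggests two thiolates. Maxima around 360 and 421 nm suggest one thiolate with a nitrogen donor. A solitary band at 370–385 nm is compatible with one thiolate, but must be compared carefully with the hemin control, which absorbs similarly.

Next, examine whether each substitution changes the band shape, since a variant may still bind heme. Electron paramagnetic resonance can confirm sulfur coordination. The resulting assignment applies to the peptide in solution, and the substitutions alone do not reveal whether two ligands belong to one peptide molecule or to separate ones.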